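After weeks in a refrigerator, antigen-coated beads can give a different signal with the same serum. Some antigens read higher and others lower, probably because the attached proteins are unstable. No single correction repairs the antibody assay, so the beads are best frozen straight after coating.

Concentrated oxygen-bound haemoglobin can change faster. One night of cold dialysis may abolish detectable binding to a partner protein, probably through reactive oxygen, unless the buffer includes a reducing agent. Both materials alter while apparently idle, and both need protecting from the outset.

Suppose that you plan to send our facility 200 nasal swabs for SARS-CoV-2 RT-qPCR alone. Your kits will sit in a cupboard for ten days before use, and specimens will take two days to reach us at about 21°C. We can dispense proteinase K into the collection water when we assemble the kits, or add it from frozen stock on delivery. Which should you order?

Either choice leaves something standing long enough to change. The dilute enzyme might age like the beads, while the specimen, like haemoglobin, carries a likely source of its own damage in nasal RNases. Analogy can't tell you which wait matters. As it happens, proteinase K in plain water keeps its visible activity beyond two weeks at room temperature. The untreated specimen is the greater concern, because lost RNA means later Cq values and possibly missed positives.

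Order the prefilled tubes. Viral RNA in nasal fluid holds in them for three days, probably through destruction of RNases, although any sensitivity gain over later addition is unmeasured. They also let us heat your samples before uncapping them.

We supply 1 mL of nuclease-free water with 0.4 mg/mL enzyme. Don't supplement it with buffer or detergent, and use it within two weeks. Swab directly into it, include paired swabs for initial validation, and ship as infectious material, so that we can heat the tubes at 37°C and then 75°C, 30 minutes each, within three days.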